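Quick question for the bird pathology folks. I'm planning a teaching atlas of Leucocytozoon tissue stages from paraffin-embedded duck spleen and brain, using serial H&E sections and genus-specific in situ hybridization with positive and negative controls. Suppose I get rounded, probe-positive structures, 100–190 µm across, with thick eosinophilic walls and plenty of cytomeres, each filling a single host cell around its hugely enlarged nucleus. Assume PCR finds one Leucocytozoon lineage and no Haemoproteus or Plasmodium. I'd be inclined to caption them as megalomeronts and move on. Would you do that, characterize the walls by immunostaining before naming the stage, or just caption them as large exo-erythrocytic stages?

Structures 100–190 µm across, divided into cytomeres and occupying a single host cell with a hugely enlarged nucleus, have the defining features of Leucocytozoon megalomeronts. Duck spleen and brain are also expected sites. The question for a caption is whether anything else could produce that whole combination.

Haemoproteus can form large, thick-walled megalomeronts with cytomeres, so size and wall alone would not settle the genus. However, the enlarged host nucleus points to Leucocytozoon, the probe places that genus within the structures themselves, and PCR finds no Haemoproteus or Plasmodium. PCR can miss a mixed infection, but a missed parasite would not explain the controlled, genus-specific signal in these cells. Tissue cysts of other protozoa would likewise fail to account for both the cytomeres and the hybridization. Ordinary Leucocytozoon meronts would bind the probe, but they are much smaller and lack this extreme host cell change. A cluster of them could mimic one large body in a single plane, yet serial sections showing one cell around one nucleus exclude that reading.

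Now suppose you stained the walls. Finding collagen or another host component would fit a megalomeront with a host-derived capsule. Finding nothing could mean a different composition, epitopes masked by fixation, or antibodies that do not recognize duck proteins. Neither outcome would change the name, because the stage is defined by its morphology and its relationship to the host cell. Wall composition could be a separate research question, but the caption need make no claim about it. Calling them large exo-erythrocytic stages would be accurate, though it would withhold the very term students should learn to attach to this appearance, with no remaining doubt to justify the vagueness.

I would caption them as Leucocytozoon megalomeronts and move on, without immunostaining. The cytomeres, the thick eosinophilic wall and the enlarged host cell nucleus are the features that support the name, and together with the matching hybridization image they should make a good teaching plate.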